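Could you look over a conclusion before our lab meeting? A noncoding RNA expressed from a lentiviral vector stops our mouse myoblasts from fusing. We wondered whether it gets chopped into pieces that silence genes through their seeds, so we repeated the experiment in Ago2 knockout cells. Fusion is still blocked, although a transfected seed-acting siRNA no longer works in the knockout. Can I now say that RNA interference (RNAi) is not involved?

Express two known seed-acting shRNAs and a scrambled control in both genotypes first, matching your transcript's vector, selection and timing. Confirm expression, and compare each shRNA with scrambled within each genotype. Other Argonautes can repress through seeds, so Ago2 loss can disable a transfected siRNA while expressed RNAs keep working. Labs report mixed results on this, so check your myoblasts. If both shRNAs fail in the knockout while fusion stays blocked, you have evidence against RNAi. Otherwise, say only that Ago2 is not required and RNAi remains possible.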